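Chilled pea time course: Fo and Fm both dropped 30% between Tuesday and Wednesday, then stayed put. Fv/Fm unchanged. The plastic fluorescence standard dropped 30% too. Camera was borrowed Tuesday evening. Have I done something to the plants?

No, this almost certainly comes from the camera. Plastic doesn't respond to chilling, so the same 30% drop in the standard means the whole signal has been scaled down. That factor cancels in Fv/Fm, which is why it held steady.

Most likely the borrower changed the gain, exposure or measuring light intensity. Compare the settings saved in Tuesday's and Wednesday's files, and ask what they adjusted. If those match, check the standard's width in pixels: if it has shrunk, the camera is now further away. If that matches too, look for a turned aperture ring or a swapped filter. Restore whatever changed and confirm that the standard returns to its old value. If you can't find the cause, keep the current setup, since it is stable.

Your Fv/Fm values can be used as they are. For Fo and Fm, multiply each reading by Tuesday's standard value divided by that day's, which is about 1.43 for the affected days, and mention the correction in your methods. If the height changed, recalibrate any leaf areas too.

For the remaining sessions, save a named protocol, tape the aperture ring, mark the camera height and image the standard first, so you catch any change before measuring the peas.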